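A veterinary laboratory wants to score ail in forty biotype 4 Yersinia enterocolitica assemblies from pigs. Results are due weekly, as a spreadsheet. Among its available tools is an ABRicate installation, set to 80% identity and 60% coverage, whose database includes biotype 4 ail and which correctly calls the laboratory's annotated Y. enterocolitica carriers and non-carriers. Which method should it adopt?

Any similarity screen asks a chosen example to represent the forms actually present. Where those forms differ enough, they vanish from the tally, much as an unusual galactose cap on fish egg sugars escapes an enzyme that digests ordinary standards. A distant reference probably explains why VFDB at these thresholds can miss ail throughout Y. enterocolitica while detecting other virulence genes and Y. pseudotuberculosis ail. Carriers are then listed as negative.

Here, however, the reference comes from the samples' own species and biotype, and the search already agrees with annotation on known carriers of that species. This is the evidence needed to trust its negatives. The laboratory should use its existing ABRicate installation at the stated settings, and report the calls with the database version, thresholds and control results as usual.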